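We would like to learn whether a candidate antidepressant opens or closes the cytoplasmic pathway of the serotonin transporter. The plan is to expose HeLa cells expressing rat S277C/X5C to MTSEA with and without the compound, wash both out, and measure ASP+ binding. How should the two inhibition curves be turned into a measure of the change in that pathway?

Assume that reaction is first order in unmodified transporter and that MTSEA stays at a constant concentration C. The unmodified fraction after time t is then exp(−kCt). Full modification of Cys277 abolishes binding, so this is also the fraction of binding left. Setting it to one half gives k = ln(2)/(t × IC50), in seconds and molar units.

This reasoning requires the reagent to reach all the transporter. At 10–15 μg/mL digitonin it does not, and even 5 mM MTSEA leaves about half the binding. The curve then reflects permeabilization as well as pathway exposure.

Therefore apply 1 μM to 5 mM MTSEA with 25 μg/mL digitonin for five minutes at 22 °C in both conditions. Uptake is nearly abolished, so measure membrane ASP+ binding, subtract the 10 μM fluoxetine background, and normalize to matching MTSEA-free cells. Include the X5C parent to check that rapid inhibition depends on Cys277.

At that single digitonin dose, report k(compound)/k(control) = IC50(control)/IC50(compound), reading a ratio above one as greater exposure and below one as less.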